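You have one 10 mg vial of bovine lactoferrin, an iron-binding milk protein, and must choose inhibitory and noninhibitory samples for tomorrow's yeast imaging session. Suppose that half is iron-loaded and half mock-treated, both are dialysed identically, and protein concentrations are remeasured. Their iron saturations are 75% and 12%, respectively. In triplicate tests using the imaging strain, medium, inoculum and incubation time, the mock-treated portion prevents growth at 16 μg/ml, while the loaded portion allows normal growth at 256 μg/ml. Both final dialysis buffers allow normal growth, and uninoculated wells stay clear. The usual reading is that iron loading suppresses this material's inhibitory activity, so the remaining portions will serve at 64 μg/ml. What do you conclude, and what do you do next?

Let's see what separates these two portions apart from the iron on the protein. A lactoferrin preparation could owe some of its activity to antifungal fragments or contaminants, which would worry me if we were comparing suppliers or lots. But both halves came from one vial and went through the same dialysis. Loading might have precipitated some protein, except that the concentrations were remeasured, so simple loss cannot explain a gap of more than sixteenfold.

The treatment could also have left behind free iron, a chelator or a different pH. Both final buffers allow normal growth, so the mock portion's buffer is not the inhibitor. That control cannot exclude the loaded protein carrying loosely attached iron that feeds the yeast. Would that change our choice, though? Whether loading stops the protein from scavenging iron, supplies extra iron or changes its conformation, it has still suppressed this material's inhibitory activity. The distinction would matter for a claim about mechanism, and tomorrow we only need one sample that inhibits and one that does not.

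Could the apparent growth really be iron precipitate, the protein's colour or a contaminating microbe? The uninoculated wells stay clear, so I would drop that. I would also hesitate if we were changing medium or cell density, since either can shift the balance between available iron and binding capacity. However, the triplicates already used the imaging strain, medium, inoculum and incubation time.

That leaves the dose. The loaded portion is only 75% saturated, so it retains some empty sites, but it permits normal growth at 256 μg/ml, with four times as many as we will add. Meanwhile, 64 μg/ml is four times a concentration at which the mock portion prevents growth. Supply should be comfortable too, since each remaining milligram makes over 15 ml of medium.

I am confident in the usual reading that iron loading suppresses this preparation's inhibitory activity under these conditions. Let's image tomorrow with both at 64 μg/ml, using the mock-treated portion as the inhibitory sample and the loaded portion as the noninhibitory one.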